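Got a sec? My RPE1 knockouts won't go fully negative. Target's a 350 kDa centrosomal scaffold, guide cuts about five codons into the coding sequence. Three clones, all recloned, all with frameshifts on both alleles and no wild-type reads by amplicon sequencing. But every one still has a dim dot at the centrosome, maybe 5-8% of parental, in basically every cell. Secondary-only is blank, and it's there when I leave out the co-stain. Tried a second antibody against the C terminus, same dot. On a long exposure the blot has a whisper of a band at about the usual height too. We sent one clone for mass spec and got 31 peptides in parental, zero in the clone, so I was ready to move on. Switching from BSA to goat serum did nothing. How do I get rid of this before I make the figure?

That dot is probably real residual protein, so blocking won't remove it. Two antibodies and the faint band agree, and restarting at an in-frame ATG, even hundreds of bases downstream, would give a nearly full-size product. Mass spec can miss a few percent.

- To confirm, treat a clone with two independent siRNAs against downstream exons for 72 to 96 hours and quantify the dot against a control siRNA. Fading means it's your protein, while no change despite good knockdown suggests cross-reactivity.
- For a true null, delete the locus with two guides, then verify the deletion and transcript loss. Frameshifting an essential shared exon is a less certain alternative. Stain parental, clone and null together, since a dot absent only from the null settles it. If only positive clones survive, use a degron.

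For now, show the dot, subtract only the secondary-only background, and call these mutants with strongly reduced expression, since that much scaffold could still function and mask a phenotype.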